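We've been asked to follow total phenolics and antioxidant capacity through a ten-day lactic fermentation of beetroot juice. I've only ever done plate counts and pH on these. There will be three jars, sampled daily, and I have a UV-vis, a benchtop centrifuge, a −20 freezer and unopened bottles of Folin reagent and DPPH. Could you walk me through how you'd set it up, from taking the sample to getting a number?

I'd freeze samples daily and assay them together at the end, after practising on spare juice to find your dilutions. You'll also need 0.22 µm nylon syringe filters.

1. From day zero, take 5 mL aseptically from each gently mixed jar and record the pH. Freeze three aliquots unspun. Fine solids can carry phenolics, and their share may change during fermentation, so removing them early can distort your trend.

2. Thaw one aliquot in the dark, mix, and sonicate or shake 1 mL with 4 mL ethanol for 30 minutes. Keeping the solids suspended, dilute in water to 10-, 20- and 50-fold overall, choosing one that falls mid-curve.

3. For phenolics, prepare gallic acid standards at 0, 20, 40, 60, 80 and 100 mg/L. Mix 0.5 mL of standard or diluted sample with 2.5 mL of tenfold-diluted Folin reagent. After five minutes, add 2 mL of 7.5% w/v anhydrous sodium carbonate. Leave for an hour in the dark, filter and read at 765 nm.

4. For antioxidant capacity, make fresh 0.1 mM DPPH (3.9 mg per 100 mL methanol) and Trolox standards from 0 to 800 µM. Mix 0.1 mL of standard or diluted sample with 2.9 mL DPPH, leave for exactly 30 minutes in the dark, filter and read at 517 nm against methanol. Stagger tubes to keep times equal.

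5. Beet pigments also absorb at 517 nm, so prepare each sample with methanol replacing DPPH, filter and subtract that reading. Percentage inhibition is 100 × (1 − corrected sample absorbance/zero standard absorbance).

6. Plot Folin absorbance and DPPH inhibition against standard concentration, read off your samples and multiply by the overall dilution. Report mg gallic acid equivalents/L and mmol Trolox equivalents/L. For example, 45 mg/L at 20-fold dilution gives 900 mg/L.

7. Run duplicate tubes, average them, then plot the mean and standard deviation of the three jars.

Beforehand, compare reacted standards with and without filtering to check the nylon doesn't bind colour. Beet solids may contribute little, so also try first- and last-day extracts filtered before versus after reacting. If they agree, you can clarify first throughout.

Assay one jar's whole series per session with fresh standards, so drift between sessions doesn't resemble a fermentation trend. Folin also responds to betalains and ascorbate, so a change won't necessarily be phenolics alone.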